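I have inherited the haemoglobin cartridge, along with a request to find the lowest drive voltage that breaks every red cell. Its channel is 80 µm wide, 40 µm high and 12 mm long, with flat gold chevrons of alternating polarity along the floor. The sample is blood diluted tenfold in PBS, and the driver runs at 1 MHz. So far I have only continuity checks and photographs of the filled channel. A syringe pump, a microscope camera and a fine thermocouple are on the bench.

My first thought is to stop the pump and watch a few cells while I raise the voltage. But these chevrons are still planar electrodes in saline. At 1 MHz, negative dielectrophoresis will push resting cells off the strong-field edges and onto the middle of each strip. There they can survive a voltage that would destroy them if flow carried them across edge after edge. I would get an inflated threshold or none, and waiting longer might just cook them.

So the pump stays on, and I need a threshold for each speed.

1. I will calculate mean speed as flow rate/(width × height). Here 17 µL/hr gives about 1.5 mm/s, a sensible start. Transit time is length/speed, about 8 seconds.
2. I will pump for at least 10 seconds, until flow is steady, and confirm that intact cells exit with the power off.
3. Still pumping, I will apply my highest voltage and film both ends, ideally where widening slows the cells.
4. I will wait several transit times, since cells near walls lag.
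5. I will call lysis complete when cells keep entering but no moving cells or streaks leave. I can ignore cells already stuck to walls, but must rule out accumulation on the chevrons.
6. I will switch off, confirm that cells reappear, and let the cartridge cool.
7. I will descend in roughly 1 V steps until survivors emerge, then repeat at other speeds, expecting faster flow to need more voltage.

The thermocouple stays at the outlet. Heat alone ruptures red cells near 55 °C, which could be reached within a minute, so I will keep runs short and discard any approaching 50 °C.

The field weakens towards the ceiling, and I cannot assume that cells up there get carried down. I will therefore count effluent cells before reporting each lowest clearing voltage with its speed and geometry.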